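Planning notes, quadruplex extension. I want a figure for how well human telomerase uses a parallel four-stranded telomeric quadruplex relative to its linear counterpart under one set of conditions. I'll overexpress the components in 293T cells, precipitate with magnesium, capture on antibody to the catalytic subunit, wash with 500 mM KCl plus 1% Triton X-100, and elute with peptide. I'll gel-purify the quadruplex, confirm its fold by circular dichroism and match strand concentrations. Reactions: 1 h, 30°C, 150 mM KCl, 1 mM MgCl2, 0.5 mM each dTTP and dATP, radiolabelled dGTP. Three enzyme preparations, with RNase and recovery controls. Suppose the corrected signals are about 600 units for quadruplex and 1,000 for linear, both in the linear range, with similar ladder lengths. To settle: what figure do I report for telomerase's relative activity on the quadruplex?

If the figure proved wrong despite good controls, the likeliest hidden cause would be that telomerase had extended strands freed by something else. A co-purifying helicase could do this: the signal would remain RNase-sensitive, and dATP could supply the energy. However, it would have to survive antibody capture, a 500 mM KCl and detergent wash, and peptide elution, then release enough primer to support much of a signal that is 60% of the linear one. Traces may persist, but that much activity in all three preparations is unlikely.

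Free strands could also come from the substrate, since circular dichroism would miss a small unfolded fraction. However, gel purification removes single strands, and parallel four-stranded quadruplexes generally dissociate very slowly in 150 mM potassium at 30°C. A small residue would matter mainly if the primer concentration were far above saturation, and nothing here indicates that.

The figure to report is 600/1,000, or about 60% of the activity on the linear counterpart, at matched strand concentration under the stated conditions, with the spread across the three preparations. Similar ladder lengths indicate that the difference mainly reflects fewer primers extended. This is a relative activity at one concentration, rather than a ratio of affinities or catalytic efficiencies.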